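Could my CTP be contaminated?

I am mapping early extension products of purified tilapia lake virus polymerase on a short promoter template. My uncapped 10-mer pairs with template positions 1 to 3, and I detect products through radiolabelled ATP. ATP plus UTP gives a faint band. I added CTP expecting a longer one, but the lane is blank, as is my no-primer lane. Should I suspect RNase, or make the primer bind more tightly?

Accepted answer: This pattern can come from the way the enzyme positions its template. Position 2 sits at +1, where the incoming nucleotide binds, while position 3 is held aside in a pocket. Your primer therefore fits awkwardly and manages only a little extension. CTP is the partner of position 2 and probably takes the site from it. The enzyme makes no detectable RNA unprimed, so nothing replaces the lost band.

More matches will not free the buried base. Use a primer that pairs only with positions 1 and 2, leaving its upstream portion unchanged. Compare it with your original in ATP/UTP, ATP/UTP/CTP and the complete mix, using the same CTP tube throughout. If its product persists and grows, contamination is an unlikely explanation. Also run a dinucleotide complementary to positions 1 and 2 as a positive control for the protein.

For your mapping, the new product lengths will be primer length plus last template position copied, minus two.

The competition has not been measured directly and rests on a single primer pair, so do run that comparison.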